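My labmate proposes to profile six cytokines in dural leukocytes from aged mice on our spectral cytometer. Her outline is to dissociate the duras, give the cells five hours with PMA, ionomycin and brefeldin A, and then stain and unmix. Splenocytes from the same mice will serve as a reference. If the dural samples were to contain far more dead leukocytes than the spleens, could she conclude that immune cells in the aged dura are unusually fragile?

She could not, since the preparation might produce that gap. Mouse dural immune cells stimulated in suspension have substantially poorer viability than those from tissue stimulated whole and then digested. The sequence of steps is the probable explanation, though an unconfirmed one. A spectral instrument receives the same cells as a conventional one, and spleen does not control for how the dura was handled.

I would add a small pilot before she uses the aged colony. She should process matched duras in both sequences on a single day, with common reagents, equal stimulation times and unstimulated controls. For whole tissue, she should spin down the culture medium and include those cells with the digest.

The key measurement is the bead-based number of live cells, including CD4+ cells and any other subset she needs, read together with cytokine intensity. Percent viability can improve without a single extra cell being recovered. She should drop the fragility claim from the outline, and switch to whole stimulation if it recovers more live cells with cytokine signals at least as good.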